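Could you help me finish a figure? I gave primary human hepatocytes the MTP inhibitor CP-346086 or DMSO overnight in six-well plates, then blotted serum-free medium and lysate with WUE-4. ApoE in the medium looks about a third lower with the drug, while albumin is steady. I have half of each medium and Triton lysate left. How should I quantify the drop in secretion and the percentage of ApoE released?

First find out whether there is a drop. MTP inhibition can make primary hepatocytes release more heavily sialylated ApoE, which WUE-4 picks up poorly even after SDS-PAGE. That could explain some or all of your decrease. Medium can also be richer in these forms than lysate, pulling down the percentage released. Albumin controls for neither effect. The essential step is to remove the sialic acids before blotting.

1. Thaw all media and lysates, DMSO controls included, with protease inhibitors present. Keep SDS out for now, since it can inactivate the enzyme. If the medium is dilute, concentrate it on a 10 kDa filter and verify recovery.
2. Prepare two equal tubes per sample. Add broad-specificity neuraminidase to one and the same volume of buffer to the other. Hold both at 37°C for an hour.
3. Stop with sample buffer and load partners in adjacent lanes. Give the enzyme its own lane to rule out cross-reactivity.
4. Confirm that the upper bands have collapsed downward and that a longer incubation adds nothing. Run a dilution series, as the stronger bands may saturate.
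5. Total the ApoE bands in each lane and calculate G = digested / mock.
6. Take the drug-to-DMSO ratio from digested lanes. This equals the mock ratio × G(drug) / G(DMSO). If the drug samples gained one and a half times as much as the controls, your decrease would disappear. Equal gains would leave it intact.
7. Scale digested medium (M) and lysate (C) signals to the entire well. The percentage released is 100 × M / (M + C).

This behavior has only modest support, from one antibody in liver cultures, and its mechanism is unproven. Verify any difference you intend to publish by mass spectrometry of unglycosylated peptides. Even a real decrease could reflect faster reuptake or breakdown as well as slower secretion.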